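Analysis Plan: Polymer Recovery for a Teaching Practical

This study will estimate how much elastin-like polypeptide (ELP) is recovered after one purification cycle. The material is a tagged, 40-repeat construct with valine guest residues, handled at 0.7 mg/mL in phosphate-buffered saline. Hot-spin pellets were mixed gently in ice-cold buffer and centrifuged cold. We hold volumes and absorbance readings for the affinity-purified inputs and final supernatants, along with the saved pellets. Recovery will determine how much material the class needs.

A hasty calculation from concentrations alone would mistake any change in volume for a gain or loss of protein. We will therefore convert each blank-corrected absorbance to concentration and multiply by the fraction's volume.

We also considered whether gentle mixing could have left product undissolved. That problem arises with short, hydrophobic ELPs, notably leucine chains near 20 repeats above roughly 0.4 mg/mL, whose aggregates can persist well below their assembly temperature. Those require brief warming and bath sonication on ice ahead of the cold spin. Our construct is a 40-repeat valine ELP, which is expected to dissolve on cooling at this concentration. The ordinary procedure is appropriate, and the existing readings will be used without reprocessing the samples.

For each batch, we will calculate:

Recovery (%) = 100 × final supernatant mass ÷ input mass.

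We will report the mean and range and use the lowest recovery to budget material. Because reports on redissolution differ among laboratories, the routine purity gel will include the saved cold pellets to confirm that little product remains there.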